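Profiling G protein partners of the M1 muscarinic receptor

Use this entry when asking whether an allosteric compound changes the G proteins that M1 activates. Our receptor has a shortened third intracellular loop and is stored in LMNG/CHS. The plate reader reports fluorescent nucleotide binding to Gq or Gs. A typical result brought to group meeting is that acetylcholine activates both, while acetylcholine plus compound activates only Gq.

Retest any missing response in lipid before attributing it to the compound. Detergent can eliminate coupling to one partner under just one ligand condition, even with CHS present and everything else working. Extra replicates and positive controls in the same micelles cannot reveal this.

1. Measure the temperature at which a 30-minute incubation destroys half of radioligand binding, and stay well under it. This limits receptor decay during the assay.

2. Assay each G protein with buffer, acetylcholine, compound and both ligands, so that any loss can be traced to a particular condition. The starting mixture is 20 nM receptor, 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS, incubated at 15 °C for 10 minutes. Titrate to saturation to exclude low occupancy.

3. Repeat every condition in 12% DMPC:CHAPSO (2.8:1) bicelles. This step matters most, because it supplies the bilayer that the first assay lacked. Split one purification if possible, to avoid batch differences. Apply Dunnett's test against each environment's own ligand-free baseline, since basal activity may differ.

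4. Measure IP1 for Gq and cAMP for Gs in cells, including wells with both ligands, because separate treatments cannot test a combined effect. Run full-length M1 alongside our construct, as deletions can alter the balance between pathways.

5. Match the claim to the evidence. A response recovered in bicelles is reported as an environment-dependent loss. One still missing in bicelles and cells supports ligand-directed selectivity. If you have only detergent data, name LMNG/CHS, describe what you saw, and say that the absent bilayer may be responsible and a lipid test is needed.

This precaution rests on limited evidence from a different receptor, and the mechanism is unsettled, so let step 3 decide each case. Recovery in bicelles neither rules out distinct active conformations nor shows that the coupling occurs in neurons.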